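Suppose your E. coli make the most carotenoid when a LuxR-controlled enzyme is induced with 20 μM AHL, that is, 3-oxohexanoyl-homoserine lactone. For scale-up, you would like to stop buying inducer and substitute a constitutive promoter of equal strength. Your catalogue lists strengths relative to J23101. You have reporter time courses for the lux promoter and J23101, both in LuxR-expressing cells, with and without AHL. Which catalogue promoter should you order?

Set your target by comparing the induced lux promoter with the J23101 culture that got no AHL. Subtract backgrounds, take the slope of fluorescence over time, divide by optical density, and average over exponential growth. Call that S. Your target is S for the induced test divided by S for the undosed reference, with backbone, reporter and translation signals matched.

Why not use the two cultures that both got inducer? Because LuxR and AHL together can turn J23101 down, even while the cells grow happily. Imagine that it falls to a quarter of normal, which is plausible at this dose. Your ratio comes out four times too large. You then order a promoter four times too strong and miss the enzyme level you worked to find.

Please don't just divide by four, though. The evidence is slim, and your cells may differ. Compare your dosed and undosed J23101 cultures to see the actual loss. If it disappears without LuxR, and a PlacIQ control stays steady, you are looking at specific repression. Use that comparison for diagnosis, and choose your promoter from the undosed scale.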